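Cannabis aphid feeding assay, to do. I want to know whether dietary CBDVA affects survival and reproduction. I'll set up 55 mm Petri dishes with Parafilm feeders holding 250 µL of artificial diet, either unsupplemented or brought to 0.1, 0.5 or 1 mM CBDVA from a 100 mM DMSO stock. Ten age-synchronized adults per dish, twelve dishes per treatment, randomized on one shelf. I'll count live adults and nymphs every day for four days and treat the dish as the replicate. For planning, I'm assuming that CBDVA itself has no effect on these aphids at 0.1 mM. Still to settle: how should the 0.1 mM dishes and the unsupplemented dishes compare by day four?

If CBDVA does nothing at 0.1 mM, the obvious expectation is that these dishes will track the unsupplemented ones, with similar adult survival and similar numbers of nymphs on day four.

The one other difference between them is DMSO, which the aphids will ingest throughout and which the unsupplemented diet lacks. Could the solvent kill enough of them to look like a CBDVA effect? Going from 100 mM to 0.1 mM is a thousandfold dilution, so each feeder holds 0.25 µL of DMSO in 250 µL, or 0.1%. That is a level insects generally tolerate in food, and at about 14 mM it adds little osmotic load to a diet containing several hundred millimolar sucrose. These aphids would have to be unusually sensitive for it to show within four days. The 0.5 and 1 mM diets carry 0.5% and 1% DMSO, so I would want matched solvent dishes before attributing deaths at those doses to CBDVA, but that doesn't carry over to the lowest dose.

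Some adults will probably die in both groups from handling and life on artificial diet, and nymph counts will vary from dish to dish. Randomizing the twelve dishes per treatment should spread that evenly.

The obvious expectation holds. By day four, the 0.1 mM and unsupplemented dishes should have about the same survival and nymph production, within ordinary dish-to-dish scatter.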